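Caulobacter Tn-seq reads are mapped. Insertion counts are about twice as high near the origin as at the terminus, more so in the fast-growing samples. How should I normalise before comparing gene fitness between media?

Fit and remove a smooth positional trend separately for each sample before comparing media. The gradient is almost certainly replication dosage: replicating cells carry more copies of DNA near the origin. Caulobacter initiates once per cell cycle, so up to twofold is plausible. Scaling by total reads alone would make genes near the origin look fitter in the faster medium.

1. Sum reads per gene, excluding the first and last 10%, where insertions may leave function intact. Set aside essential genes and those with fewer than about 30 reads in the starting pool.
2. Calculate each sample's log2 ratio to the starting pool, with a small pseudocount. This cancels most insertion site bias. Without a starting sample, use the mean across samples as the reference.
3. Plot those ratios against position and subtract a running median of about 251 genes. Wrap the window around the circular chromosome, especially as the origin lies near the ends of the reference sequence. Robust LOESS is a good alternative if the median looks jagged.
4. For statistics, give edgeR or DESeq2 the raw counts, with the fitted trend and library size combined as gene-by-sample offsets or normalisation factors. Use biological replicates, ideally three per medium.
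5. Replot the differences between media against position. They should be flat and centred on zero, with hits no longer clustering at the origin or terminus.

If you already use TRANSIT, its LOESS correction with TTR normalisation is a convenient alternative. If a trend persists, shotgun sequencing the same gDNA gives you a direct copy number profile to correct against. Avoid narrow smoothing windows, which can erase real signals from large operons.

Also account for population doublings. The same defect produces more depletion over more generations, so divide the corrected log ratios to the starting pool by doublings if these differed between media. Next time, harvest after matched doublings and record the starting and final ODs.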